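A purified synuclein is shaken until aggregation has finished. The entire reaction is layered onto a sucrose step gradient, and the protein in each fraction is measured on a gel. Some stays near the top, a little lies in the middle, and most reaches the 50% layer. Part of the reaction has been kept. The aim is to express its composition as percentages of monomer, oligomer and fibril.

The 50% layer can collect dense oligomers as well as fibrils. Write the total as M + L + D + F = 1, for monomer, light oligomer, dense oligomer and fibril. The gradient yields M, L and D + F, so calling the bottom fibrillar overstates F by D. Microscopy cannot divide that mass.

A second equation comes from spinning the unsonicated reaction in sucrose-free buffer at 100,000g for 30 minutes. Fibrils pellet while dense oligomers can stay suspended. Supernatant concentration divided by total concentration is then s = M + L + D, giving F = 1 − s.

Immediately run that supernatant through 10–50% sucrose at 113,000g for 4 hours. Let m be the volume-corrected share of recovered protein in the zone marked by fresh monomer. Since m = M/s, monomer is sm and oligomer is s(1 − m). Multiply each share by 100.

The shares necessarily sum to one, so check recovery separately. Evidence for D comes mainly from one γ-synuclein variant. Confirm by microscopy that your pellet is fibrillar and your dense soluble material is not.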